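An extra 100 µM of ferrous iron looks harmless in an oxygenase assay. If the enzyme makes a ring containing two linked oxygens, however, the chemist may isolate a different compound of identical mass. Free iron probably opens that link and sets off a rearrangement.

Hydrochloric acid looks equally harmless for removing a protecting group. On a very electron-rich brominated ring, it can also leave hydrogen or chlorine where bromine was, probably because bromination runs backwards. In each case, a routine reagent finds a second place to react.

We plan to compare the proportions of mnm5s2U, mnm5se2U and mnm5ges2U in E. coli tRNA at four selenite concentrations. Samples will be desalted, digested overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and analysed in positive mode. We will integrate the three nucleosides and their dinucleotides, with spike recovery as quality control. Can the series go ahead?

Look for chemically elaborate targets passing through a reaction before anyone identifies them. Wherever that occurs, side products can grow at the expense of the forms being sought.

| Part | Oxygenase | Deprotection | tRNA |
|---|---|---|---|
| Treatment | Added iron | Acid | Digestion |
| Susceptible material | Peroxide | Brominated ring | Wobble uridines |
| Risk | Wrong product assigned | Impurity missed | Targets undercounted |

Unequal losses would distort the proportions too. The match suggests no cure, since the chemists can omit iron or change acid, while an alternative digestion would need validating.

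All three uridines can be released as unidentified products 154 Da heavier, despite tiny dinucleotide peaks and good spike recovery. Run a pilot first, searching the whole chromatogram within ±0.2 of m/z 458.1 for mnm5s2U, 506.0 for mnm5se2U and 594.2 for mnm5ges2U. Confirm hits by isotopes, base fragments and an enzyme-only blank. If these products are substantial, include each with its own response factor. Failing that, report the free nucleosides as lower bounds, without precise proportions.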